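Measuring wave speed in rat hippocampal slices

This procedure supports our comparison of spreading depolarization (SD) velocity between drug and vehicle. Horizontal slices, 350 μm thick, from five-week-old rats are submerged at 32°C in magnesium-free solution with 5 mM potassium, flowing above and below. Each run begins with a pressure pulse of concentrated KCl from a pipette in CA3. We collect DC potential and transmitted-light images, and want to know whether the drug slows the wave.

Submerged rat slices are a poor choice when an experiment waits for SD to arise spontaneously in this solution. They mostly produce seizure-like events, and such work calls for mice with two-sided flow or a true interface chamber. Here the KCl pulse starts the wave, and rat slices support triggered SD. Use the preparation as it stands.

1. Confirm a healthy evoked field response, and keep temperature and flow constant, because tissue condition and bath conditions affect propagation.

2. Image a stage micrometer and check the frame interval, since every velocity depends on these two calibrations.

3. Place the recording electrode along the expected path, several hundred micrometers from the KCl pipette. This helps distinguish a propagating wave from direct depolarization at the tip.

4. Assign slices from each rat randomly to drug or vehicle, with equal exposure times, so that neither animal nor timing is confounded with treatment.

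5. Record a baseline and deliver the pulse. Use the same pressure and duration in both groups, chosen beforehand to trigger control slices reliably, so that the stimulus cannot explain a difference.

6. Accept an event as SD when a large negative DC shift accompanies a slowly advancing optical front. Seizure-like events can also occur in this solution, but give smaller shifts and faint, nearly simultaneous brightening.

7. Plot the front's distance along the tissue against time, and take the slope as velocity. Leave out the area immediately around the pipette, where ejected potassium acts directly. Expect a few millimeters per minute.

8. Use the first wave from each slice, because incomplete recovery can alter later ones. Report failures to trigger separately, as they have no velocity.

9. Compare the groups with animal included as a grouping factor, since slices from one rat are not independent. Report the difference in speed with its confidence interval.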